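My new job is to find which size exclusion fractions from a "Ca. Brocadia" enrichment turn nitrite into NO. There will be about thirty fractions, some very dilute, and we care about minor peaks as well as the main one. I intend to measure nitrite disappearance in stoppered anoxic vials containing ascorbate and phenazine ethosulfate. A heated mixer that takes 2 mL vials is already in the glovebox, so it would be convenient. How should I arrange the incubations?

Rates in this assay can depend on both the gas space and the motion of the vial. With Kuenenia material, more headspace increases activity, presumably by drawing off inhibitory NO, whereas shaking decreases it. Brocadia need not behave like its relative, but small vials on a mixer could hide exactly the minor peaks I want.

I'll use 20 mL vials with 0.3 mL reactions, of which 50 µL will be the fraction. The final mixture will contain 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM mediator, with 0.5 mM nitrite added last. Incubation will be in darkness at 30 °C.

Before risking fractions on any mixer, I'll divide one batch of starting extract between three still and three mixed vials, keeping temperature, gas volume and oxygen exclusion alike. Both sets get enzyme-free blanks and nitrite readings after two and four hours. Mixing has to improve the blank-subtracted rate by distinctly more than my replicates differ. Failing that, all thirty fractions go in a stationary rack.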